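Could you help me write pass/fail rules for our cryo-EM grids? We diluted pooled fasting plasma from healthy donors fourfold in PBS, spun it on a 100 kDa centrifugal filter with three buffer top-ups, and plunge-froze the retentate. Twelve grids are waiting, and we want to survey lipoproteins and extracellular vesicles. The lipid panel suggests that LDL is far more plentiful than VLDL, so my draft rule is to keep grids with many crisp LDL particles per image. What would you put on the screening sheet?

Drop the LDL requirement, because it would reject good grids. Even after washing, your filter retains immunoglobulins, fibrinogen and some albumin. These overlap in projection, producing a grain that obscures LDL despite its abundance.

Pass grids with thin vitreous ice and discernible VLDL, which appears as filled 30–80 nm spheres without a bilayer. Accept granularity, and label 18–25 nm candidates putative LDL. Expect occasional vesicles around 50 nm, but do not require them.

A 35 nm size exclusion column clears the background but also depletes LDL. If you need LDL sizes, pilot density ultracentrifugation or use NMR.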